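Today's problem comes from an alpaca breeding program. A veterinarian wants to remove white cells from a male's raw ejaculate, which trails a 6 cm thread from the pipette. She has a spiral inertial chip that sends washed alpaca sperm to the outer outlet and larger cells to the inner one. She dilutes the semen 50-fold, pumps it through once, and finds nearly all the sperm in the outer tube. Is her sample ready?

She cannot tell, because she has counted only sperm. In viscous, unwashed semen, the large particles can shift to the outer outlet while sperm focus normally. Most of her white cells could be in that same tube.

You might object that she diluted it. But gel-like material seems to survive dilution and crowd large particles off the inner wall. That explanation is unconfirmed, and it may not carry over to alpacas, so she must look.

She should spike a test portion with fluorescent 10-µm beads, keep her washed-cell flow rate, and run four passes, each time discarding the inner output and reloading the outer. Here is what to remember: the first one or two passes mainly condition the fluid, and the later ones purify. Poor early removal is no reason to quit.

After each pass, she counts beads and sperm and checks whether the beads have returned to the inner wall. If they never do, she dilutes further or prewashes. Each pass halves the volume, so she starts with over sixteen times her dead volume. Finally, she confirms purity with real white cells.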